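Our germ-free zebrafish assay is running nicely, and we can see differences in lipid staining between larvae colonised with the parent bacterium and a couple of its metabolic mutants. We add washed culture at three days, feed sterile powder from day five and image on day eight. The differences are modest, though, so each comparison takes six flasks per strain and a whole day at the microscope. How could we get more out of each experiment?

I'd cut the microscope time first, then spend the savings on flasks, since the flask is your true replicate. Use your existing data to compare variation within and between flasks. If flasks differ substantially, imaging about 8 to 10 larvae from each loses little power.

- Orient larvae in an agarose mould or a 96-well imaging plate, take one low-magnification image each at fixed settings, and measure a set region blind with a Fiji macro.
- If your stain permits, as Oil Red O does, fix everything together in 4% paraformaldehyde overnight at 4°C and image when convenient. For live dyes, interleave the strains through the day.
- Run both mutants against one shared parent group, giving the parent a few extra flasks, and include germ-free larvae as a reference.
- Split pooled clutches evenly, standardise larval density, and dispense food as a measured suspension. Keep the interval from last feed to sampling constant.
- Record body length and plate a few spare larvae per flask, so you can tell lipid effects from differences in growth or colonisation.

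Analyse flask means with experiment as a block. If the effects remain small, pilot a sterile egg yolk meal a few hours before staining, which may widen differences in uptake, though it shifts the question away from baseline storage.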